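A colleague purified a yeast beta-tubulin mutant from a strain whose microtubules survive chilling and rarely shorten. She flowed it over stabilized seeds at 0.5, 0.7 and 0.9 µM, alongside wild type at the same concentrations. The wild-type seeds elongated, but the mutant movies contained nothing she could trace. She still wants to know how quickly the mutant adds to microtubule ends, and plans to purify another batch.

Before purifying again, she should dilute the pure mutant in steps to well below 0.5 µM. Cold resistance suggests that it favors assembly, so at ordinary concentrations it may assemble in solution, leaving seeds bare. If it grows only where wild type cannot, she should fit growth rate against concentration for each protein and compare slopes. If no dilution works, she should compare 1:1 mutant and wild-type blends with pure wild type at her original totals, confirming that 0.45 µM wild type alone cannot grow. This fallback has little testing behind it, and its rates describe only the blend.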